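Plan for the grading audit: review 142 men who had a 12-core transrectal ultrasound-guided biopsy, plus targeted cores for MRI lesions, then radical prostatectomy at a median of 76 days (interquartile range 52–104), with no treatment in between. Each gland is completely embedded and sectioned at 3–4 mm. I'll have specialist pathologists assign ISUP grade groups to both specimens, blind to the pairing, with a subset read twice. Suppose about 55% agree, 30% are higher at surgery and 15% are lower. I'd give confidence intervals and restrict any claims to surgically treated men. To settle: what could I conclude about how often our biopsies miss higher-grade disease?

The grade has to survive needle sampling, the wait, sectioning and reading. Needles leave nearly all the gland behind, which is the loss you want to measure. Could the tumour change before surgery? Grade progression generally takes years. Even a generous rough rate of 10% a year would add only about two percentage points over 76 days, far short of 30%. Complete embedding then leaves little unsampled, and tiny foci hidden between slices would slightly understate your misses.

Reading matters more. Borderline patterns can move either way, and a small high-grade component can determine the biopsy grade yet count as only a minor pattern in the whole gland. Some of your 15% downgrades will arise this way, and some upgrades will be reader disagreement. Your repeat reads will gauge that, although noise alone would not readily explain twice as many upgrades as downgrades.

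You could conclude that biopsy underestimates the prostatectomy grade in about 30% of your surgically treated men (95% confidence interval roughly 23–38%), with sampling the likeliest main cause. Specify whether you use the highest or overall biopsy grade, and report upgrades by starting grade, particularly from group 1 to 2 or above and from 2 to 3 or above.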